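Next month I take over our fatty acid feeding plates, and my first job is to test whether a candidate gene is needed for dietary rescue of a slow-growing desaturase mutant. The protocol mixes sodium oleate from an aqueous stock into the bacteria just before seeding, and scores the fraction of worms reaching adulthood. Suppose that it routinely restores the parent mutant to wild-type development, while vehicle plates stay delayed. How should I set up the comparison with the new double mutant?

I should keep the sodium oleate and follow the existing protocol.

The form of a supplement becomes a worry when a free acid or salt does nothing and someone concludes that the lipid is irrelevant. Arachidonate is the example I remember. Mixed into the food at 50 µM, the free acid gives no detectable rescue of daf-7;fat-3 dauers, while the methyl ester reduces their number. If I were building a new rescue, or facing a negative in the parent, I would try the ester.

Here, though, the salt restores the parent completely, by the same route and with the same readout that I will use. There is no false negative to correct. Changing reagents would only give me a new protocol to validate.

First, I will grow the parent, the double mutant and wild type under the same conditions and synchronize them together, so that differences in age do not pass for differences in growth.

Second, I will pour one batch of plates and prepare the oleate stock as written. I will mix the usual dose into the bacteria immediately before seeding, and give the control bacteria the same volume of vehicle.

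Third, I will put similar numbers of each strain on both kinds of plate, with equal replication. The supplemented parent will show whether that day's oleate preparation works.

Fourth, I will code the plates, score adulthood at the usual time and temperature, and repeat on separate days.

Finally, I will subtract the adult fraction on vehicle from that on oleate for each strain, and compare those gains. A smaller gain in the double mutant would point to a role for the gene, provided that the candidate mutation does not simply delay development by itself, so I will run that single mutant too.

I am going ahead with sodium oleate.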